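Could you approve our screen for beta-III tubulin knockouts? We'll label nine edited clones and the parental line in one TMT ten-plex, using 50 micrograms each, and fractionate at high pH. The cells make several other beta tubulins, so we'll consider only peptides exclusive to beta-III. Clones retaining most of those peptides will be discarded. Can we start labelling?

You intend to judge each sample by what is detected in it after mixing it with a known positive. Where signals are imperfectly separated, detection can reflect the mixture more than the individual. In TMT batches, a channel lacking a protein can show roughly 90% of its detected peptides, probably through co-isolation and reporter ion interference. Your parental line will supply beta-III peptides, and real knockouts may seem to retain almost all of them. You could discard every successful clone.

Change the layout first. Give at least one channel to a verified beta-III negative, as similar to your cells as possible. If that pushes clones into a second batch, put the negative and the parent in both. Compare intensities peptide by peptide with the negative in the same batch. Positives can be around ninefold higher, but some batches give only 2.5-fold, and weak peptides less.

Running the clones separately would let you use coverage together with abundance, although even then a knockout can give a few faint unique peptides. If you stay with TMT, keep the clones whose intensities sit with the negative, however complete their coverage, and confirm them by sequencing the locus and blotting with a specific antibody.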